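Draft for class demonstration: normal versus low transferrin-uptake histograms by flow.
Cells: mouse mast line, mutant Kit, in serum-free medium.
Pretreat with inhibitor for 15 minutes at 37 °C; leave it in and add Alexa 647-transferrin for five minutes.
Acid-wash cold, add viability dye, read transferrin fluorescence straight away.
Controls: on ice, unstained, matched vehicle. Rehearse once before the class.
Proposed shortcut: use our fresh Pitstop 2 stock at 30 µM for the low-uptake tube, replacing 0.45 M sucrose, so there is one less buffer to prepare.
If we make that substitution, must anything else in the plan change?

Replacing sucrose removes a large osmotic difference between the tubes and introduces a small organic compound dissolved in DMSO. The solvent could affect membranes, but the plan already includes a matched vehicle, so it will be common to the normal and low-uptake samples.

The compound must remain active while transferrin is entering. Pitstop 2 loses effectiveness when serum proteins bind it, but these cells are in serum-free medium. Its inhibition is reversible, but it stays present throughout the five-minute pulse, after which cold washing and immediate reading leave little opportunity for further trafficking. A fresh stock, a 30 µM dose and a 15-minute pretreatment are all reasonable for this purpose.

Treated cells may differ in more than clathrin function, since Pitstop 2 is not very selective. That would complicate a claim about an endocytic mechanism or mutant Kit trafficking. The class only needs to see normal and reduced transferrin uptake, however, and hypertonic sucrose is itself nonspecific. The Kit mutation is shared by both tubes and cannot by itself separate their histograms.

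Other differences matter only if they reach the fluorescence readout. Toxicity could produce leaky cells with misleading signals, but exposure is brief and the viability dye allows their exclusion. Blocking internalisation can leave more receptor at the surface, where bound transferrin would disguise the reduction, but the acid wash strips that pool and the on-ice control shows what remains. Any fluorescence from the compound is unlikely to matter in the far-red channel used for Alexa 647.

There remains some risk that inhibition in this particular line will be partial, especially if the medium is supplemented with albumin. Complete suppression is unnecessary for a visible shift, though, and the rehearsal already scheduled will display the actual separation before any student sees it. Preparing sucrose alongside it in advance would simply restore the work that the shortcut is meant to save.

Pitstop 2 can replace the sucrose, with the rest of the plan left unchanged.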